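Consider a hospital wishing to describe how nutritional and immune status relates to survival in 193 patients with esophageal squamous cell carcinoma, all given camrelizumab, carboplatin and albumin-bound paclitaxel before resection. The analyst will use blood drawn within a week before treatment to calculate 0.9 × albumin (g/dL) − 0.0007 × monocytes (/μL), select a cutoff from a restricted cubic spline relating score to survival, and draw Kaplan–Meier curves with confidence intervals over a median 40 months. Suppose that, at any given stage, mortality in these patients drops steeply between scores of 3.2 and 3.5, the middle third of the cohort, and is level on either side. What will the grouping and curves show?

The spline should show a high hazard at low scores, a fall between about 3.2 and 3.5, and a lower plateau beyond, with the corners somewhat smoothed. A cutoff taken from the fall will lie near 3.35, close to the cohort median.

Might another threshold method divide the patients differently enough to matter? That would be a concern if risk changed gradually across the whole range, leaving no natural boundary. Here the change is confined to one narrow band, so any reasonable method should land in or near it. Moving the cutoff from the centre to either edge would reassign roughly 30 patients of intermediate risk, while the 64 or so on each plateau would stay put and preserve the contrast.

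The analyst will therefore get two groups of roughly 95 patients each, divided at about 3.3 to 3.4. Their Kaplan–Meier curves will separate as deaths accumulate, with better survival in the high-score group, those with higher albumin and fewer monocytes.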